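A worm biologist would naturally assume that slightly less food means slightly slower development. Yet larvae that grow up normally on heat-killed bacteria may stop developing altogether on a modestly reduced serving. Heating probably destroys nutrients, leaving the full serving barely sufficient.

Muscle physiologists meet a related surprise. Mouse muscle stretched in a simple glucose and amino acid bath activates growth signals without measurably increasing protein production. Complete medium permits both, possibly by feeding it better. In neither field does an encouraging sign prove ample nutrition.

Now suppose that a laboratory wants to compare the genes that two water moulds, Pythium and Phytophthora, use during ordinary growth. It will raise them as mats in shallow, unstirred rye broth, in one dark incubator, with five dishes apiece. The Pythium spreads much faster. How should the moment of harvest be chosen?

It is tempting to trust visible progress again, although that can outlast an adequate diet. A spreading mat reassures much as a maturing larva does, but it keeps gaining weight after the broth's free amino acids are spent. The species react differently to this hunger, so late sampling can manufacture differences or mask them.

The harvest should be defined by the amino acids still in the liquid. Half can be gone when a mat covers just a fifth of the surface, less than halfway across the dish. Start there, compare spent with unused broth for each species, and choose a stage leaving about half or more. Then test every harvested dish, rejecting depleted cultures before sequencing.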